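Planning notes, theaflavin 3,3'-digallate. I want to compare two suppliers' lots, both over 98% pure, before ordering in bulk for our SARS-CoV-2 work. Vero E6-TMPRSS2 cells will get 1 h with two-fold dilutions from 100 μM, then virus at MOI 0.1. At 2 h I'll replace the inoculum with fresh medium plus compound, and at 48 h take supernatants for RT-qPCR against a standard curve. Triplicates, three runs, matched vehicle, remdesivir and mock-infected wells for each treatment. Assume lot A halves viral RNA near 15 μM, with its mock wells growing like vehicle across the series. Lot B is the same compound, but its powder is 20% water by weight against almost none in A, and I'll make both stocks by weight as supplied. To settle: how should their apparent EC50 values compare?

The cells respond to the dissolved theaflavin that reaches them, so start with the weighing. A milligram of lot B supplies 0.8 mg of compound, making its nominal 100 μM really 80 μM, and likewise down the series. This is compatible with 98% purity, since chromatographic purity normally ignores water.

The molecule then spends an hour in warm medium with the cells, two hours with virus, and about 46 hours more after the medium change. Theaflavins oxidize at culture pH and can bind serum proteins, so the cells probably see two declining pulses, with much less intact compound at harvest. That affects what 15 μM means in absolute terms. To alter the comparison, however, the lots would have to behave differently once dissolved. A well of B at 18.75 μM starts with the same compound concentration as A at 15 μM and follows the same course. The powder's water adds only about 0.2% to a 10 mM DMSO stock, which is negligible after dilution. Damp storage could have degraded B, but its purity gives no reason to assume so.

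Oxidation can also generate peroxide, and injured cells would release less viral RNA. However, A's mock wells grow normally across the series, and B delivers less of the same compound at every step, so toxicity is unlikely to distort either curve.

Expect lot B's apparent EC50 to be about 1.25 times A's, roughly 19 μM against 15 μM, with a parallel curve shifted to the right. That is only a third of a two-fold dilution step, so three runs may not resolve it clearly. After correction for water, the potencies should match. Weigh 1.25 times as much B for equivalent stocks, and compare prices per gram of dry compound.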